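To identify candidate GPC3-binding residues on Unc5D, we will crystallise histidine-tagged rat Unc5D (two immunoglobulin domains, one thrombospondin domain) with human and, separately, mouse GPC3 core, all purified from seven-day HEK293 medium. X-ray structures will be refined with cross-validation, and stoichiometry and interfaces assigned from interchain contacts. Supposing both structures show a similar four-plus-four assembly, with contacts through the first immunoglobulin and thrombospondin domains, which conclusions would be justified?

A crystal structure shows which residues lie against one another in an ordered complex, with side-chain detail limited by resolution and local electron density. Cross-validation guards against overfitting. Crystals also contain packing contacts, so interfaces are judged by their buried area, chemical complementarity and recurrence, including contacts with symmetry-related chains.

Here, the same contacts appearing with both human and mouse GPC3 would support a shared binding mode, particularly if the crystals pack differently. Such similar proteins could adopt the same lattice, but that matters little for nominating residues, since an incidental contact would add only a few candidates that later fail testing.

We would therefore conclude that this rat Unc5D fragment forms a similar four-plus-four assembly with either GPC3 core in the crystals, and that its first immunoglobulin and thrombospondin domains provide the contact surfaces. Well-resolved residues on those surfaces are justified candidates for GPC3 binding. We will rank highest those that are substantially buried, conserved and make equivalent contacts in both structures, keeping them separate from residues that only touch another Unc5D chain.

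These conclusions concern the crystallised fragments. They do not establish how much binding energy each residue supplies, whether omitted regions contribute, or whether four-plus-four is the predominant stoichiometry in solution or on cells. The structures would meet our aim by providing a ranked set of residues in two domains for mutagenesis and binding assays.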